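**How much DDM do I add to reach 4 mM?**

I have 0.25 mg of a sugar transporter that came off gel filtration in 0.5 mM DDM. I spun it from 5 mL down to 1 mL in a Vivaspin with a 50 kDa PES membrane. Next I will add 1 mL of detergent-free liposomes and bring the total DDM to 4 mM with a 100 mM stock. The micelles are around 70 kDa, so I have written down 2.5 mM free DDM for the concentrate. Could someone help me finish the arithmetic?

**Best answer**

You need about 73 µL, because your free DDM is probably still near 0.5 mM. Dilute DDM crosses that particular polyethersulfone (PES) device with essentially no build-up, despite its micelle mass. The number on the tube won't tell you this: a 50 kDa cellulose Amicon holds back a good deal, and so does a 30 kDa Vivaspin.

The way to handle it is with an empirical factor, cf, where 0 means the concentration stays put and 1 means everything is retained:

final = initial × [1 + cf × (n − 1)]

Your fold concentration n is 5. Take cf as about zero for your unit, or around 0.6 if you ever switch to either of the others. Don't reuse those values for another detergent or a much stronger feed, since both can change retention.

That leaves 0.5 µmol free in your 1 mL. Now count what rides on the protein, which stays behind regardless. It is usually under 2 g per gram. Guessing 1 g per gram and using 511 g/mol adds about 0.5 µmol, so you have roughly 1.0 µmol.

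Stock volume = (target × mixture volume − amount present) / (stock − target)

So you add (4 × 2 − 1.0) / (100 − 4) = 0.073 mL. Your 2.5 mM figure would have led you to add 52 µL and land near 3 mM.

These factors aren't well replicated, so run 5 mL of plain DDM buffer through an identical spin. Assay what went in, what stayed and what came through, and make sure the amounts add up. Your own cf is (final − initial) / (4 × initial). For the assay, compare per-proton NMR integrals of the 5.34 ppm DDM signal (one proton, visible above about 0.2 mM) and 1 mM DSS, correcting for dilution. Measure the protein sample too if you can spare some, particularly if the filter clogged or lipid came along.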